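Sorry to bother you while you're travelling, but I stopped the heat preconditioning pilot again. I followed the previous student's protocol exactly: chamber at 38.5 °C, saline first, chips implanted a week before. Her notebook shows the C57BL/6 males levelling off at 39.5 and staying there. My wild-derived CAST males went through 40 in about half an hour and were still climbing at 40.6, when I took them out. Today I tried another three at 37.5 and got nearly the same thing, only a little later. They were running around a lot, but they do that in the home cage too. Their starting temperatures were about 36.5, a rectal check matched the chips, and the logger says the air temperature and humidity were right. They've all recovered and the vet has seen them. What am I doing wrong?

I don't think you're doing anything wrong, and stopping was right. Your checks rule out the obvious equipment faults, so most likely the C57BL/6 settings just don't transfer to CAST. Some strains need air about 5 °C cooler to hold the same body temperature, so dropping one degree can still overheat them, and a low resting temperature is no protection. CAST are much smaller, so they warm faster, and running may add heat they can barely shed in air near body temperature, though that part is uncertain.

I don't know the right setting for CAST, so work up from below. Try two or three fresh mice at about 33 °C, reading the chips every five minutes. Raise the chamber by half a degree only once their temperature has been steady below target for ten to fifteen minutes. Turn it down or vent it if they're still rising quickly near 39, since they'll keep climbing briefly. Keep your approved cutoff, with a room-temperature cage ready, and check that the protocol covers these adjustments.

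Habituate them to the unheated chamber for a few days, with dim light and familiar bedding, and let them settle after the saline. Note activity at each reading. If rises follow bursts of running, calming them should help most, while a climb at rest means the air is still too warm.

If no fixed setting gives a plateau, adjust the chamber from the chip readings, one mouse at a time, and count exposure from reaching 39.5. Match the strains on body temperature and report each chamber setting. Keep the mice you've already heated out of the main experiment, as they may now be preconditioned.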